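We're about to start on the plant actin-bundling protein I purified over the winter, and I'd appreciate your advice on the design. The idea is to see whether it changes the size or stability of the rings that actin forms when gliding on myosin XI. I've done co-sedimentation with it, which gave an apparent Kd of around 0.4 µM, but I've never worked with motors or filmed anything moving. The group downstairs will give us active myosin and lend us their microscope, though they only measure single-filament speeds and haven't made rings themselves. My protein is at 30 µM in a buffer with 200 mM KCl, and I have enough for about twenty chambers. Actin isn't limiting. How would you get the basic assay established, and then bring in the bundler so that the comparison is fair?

Get rings reproducibly before spending any bundler. First ask which myosin XI they have, because fast Chara corallina myosin XI makes rings but not every isoform will. Consistently curved tracks in their movies would be encouraging.

Learn their gliding assay, then try 1, 2.5 and 5 µM phalloidin-stabilised actin, with few enough labelled filaments to count. Bind without ATP, rinse gently, add 2 mM ATP with regeneration and oxygen scavenger, seal, and watch for up to an hour. Aim initially for roughly 15 filaments/µm² (labelled count divided by area and labelled fraction), where a fast myosin needs about ten minutes, though your optimum may differ. If streams persist along the channel, use less actin, since crowding seems to stabilise them at the expense of rings. If rings still don't appear, raise motor density. Try 0.2% methylcellulose only if filaments lift off, remembering that it promotes bundling itself and destabilises rings at higher doses.

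Once it works on three separate days:

- Use four chambers for practice, twelve for 0.1, 0.4 and 2 µM bundler on four days, and keep four spare. Run buffer controls daily.
- Match storage buffer in every chamber. Your top dose adds about 13 mM KCl, enough to affect motility.
- Add bundler with the ATP, so that actin loading is identical, since density alone changes ring number and timing.
- Measure ring number, diameter and ten-minute survival at a fixed time, scoring blind and treating chambers as replicates.

Check gliding speed too, since crosslinking may simply brake the filaments. Dense actin can soak up bundler, so go higher if nothing changes. If rings never form with bundler, use the spares to add it to established rings alongside a buffer-only exchange, which separates formation from stability.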